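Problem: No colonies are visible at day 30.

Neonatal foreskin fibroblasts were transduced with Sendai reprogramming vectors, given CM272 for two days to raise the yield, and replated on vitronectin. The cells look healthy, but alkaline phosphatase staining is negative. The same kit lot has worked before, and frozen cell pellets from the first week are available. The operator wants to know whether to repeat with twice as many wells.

Blank plates arise when cells lose their reprogramming factors too early. Sendai maintains those factors by copying its RNA, and CM272 provokes an interferon-type antiviral response that probably interrupts the copying. The drug's help with chromatin binding is then useless. Doubling the wells would most likely double the blank plates.

Remedy: Repeat without CM272, using drug-free yields to decide the scale. If you want the drug's roughly threefold benefit, apply it after episomal transfection, or use inducible lentivirus where integration is acceptable. Do not rely on moving it ahead of Sendai and washing it out. That order is untested, and 48 hours of exposure already induces antiviral genes.

Confirmation: Assay the saved pellets for OAS1, MX1, MX2 and vector RNA against matched vehicle samples. If you have no such controls, run three wells per condition and record viability too. Raised antiviral transcripts and fading vector RNA in viable cells favor restriction over toxicity. This check is worthwhile because experience with the combination is sparse and interferon has not been shown to cause the failure.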